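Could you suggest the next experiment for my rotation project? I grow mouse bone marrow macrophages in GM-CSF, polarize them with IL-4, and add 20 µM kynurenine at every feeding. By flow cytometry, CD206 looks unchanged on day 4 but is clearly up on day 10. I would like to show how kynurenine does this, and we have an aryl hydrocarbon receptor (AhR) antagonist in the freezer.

The delay points to quinolinate, which macrophages make from kynurenine. Your antagonist cannot tell you which molecule acts, so test conversion first.

Give vehicle, 20 µM kynurenine or 20 µM quinolinate, each with and without the kynurenine 3-monooxygenase inhibitor UPF648. Stain on day 10, and confirm by mass spectrometry that quinolinate production fell. If kynurenine stops working while quinolinate still raises CD206, conversion is required. Then test quinolinate's proposed route through NMDA receptors, Foxo1 and PPARγ. If kynurenine survives a verified block, consider direct signaling or another metabolic branch.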